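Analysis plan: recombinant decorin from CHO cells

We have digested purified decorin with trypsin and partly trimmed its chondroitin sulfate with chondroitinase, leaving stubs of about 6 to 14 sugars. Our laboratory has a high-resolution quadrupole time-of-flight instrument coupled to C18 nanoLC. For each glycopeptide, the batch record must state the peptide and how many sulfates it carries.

We will acquire in positive mode only, with gentle nanospray. Sulfate's fragility suggests adding negative mode, but that sequences peptides poorly, and extensive loss occurs during collisional fragmentation while source loss appears limited. Fragments will therefore identify the peptide, and the intact neutral precursor mass M will give the count:

Sulfates = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond six sugars.

Support comes from one instrument setup, so we will overlay our precursor chromatograms 79.9568 Da apart. If lighter forms exactly track heavier ones, we will soften the source and treat existing counts as minimums.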